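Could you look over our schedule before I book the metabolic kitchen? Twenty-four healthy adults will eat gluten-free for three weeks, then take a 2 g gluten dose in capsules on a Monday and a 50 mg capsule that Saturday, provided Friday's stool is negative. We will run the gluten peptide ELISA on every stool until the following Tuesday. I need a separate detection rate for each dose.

Reverse the order. A negative on Friday cannot show that Monday's gluten has cleared, because peptides can resurface after several negative days, even beyond a week, at levels typical of 50 mg. A Sunday positive could belong to either dose.

Confirm negative stools after your run-in, give 50 mg, wait about four days, and then give 2 g. If the order is fixed, wait longer than a week and require negative stools as well. Two weeks is cautious but untested, so check it by having some participants skip the second dose while following identical sampling.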